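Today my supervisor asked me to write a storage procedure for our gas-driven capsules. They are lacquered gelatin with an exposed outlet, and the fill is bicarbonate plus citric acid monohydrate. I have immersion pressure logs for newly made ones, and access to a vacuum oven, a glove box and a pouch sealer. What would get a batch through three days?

I need to separate two kinds of water. Room moisture spoils stored powder, but the acid's crystal water helps it fire. The oven would remove the useful kind, leaving the outlet longer to soften and probably costing over half the burst pressure.

So I'll use undried acid and do everything through foil sealing inside the box at 15–19% relative humidity, then shelve the pouches without desiccant. I'd reserve the oven for a version whose outlet has enteric protection during pressurization. Softening is only the likely explanation, so I'll check burst time and pressure before and after storage.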